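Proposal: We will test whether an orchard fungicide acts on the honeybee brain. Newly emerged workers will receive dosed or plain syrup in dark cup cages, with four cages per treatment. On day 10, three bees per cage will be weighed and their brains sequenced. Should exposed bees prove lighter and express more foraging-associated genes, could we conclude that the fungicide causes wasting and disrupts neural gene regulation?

Review: The design equates equal age with equal maturity. Where individuals pass through a major transition on their own schedules, small groups differ by luck in how many have crossed it. Every trait tied to that transition then shifts together, and one accident of sampling looks like several independent findings.

Low weight and foraging-associated expression are just such a pair. A few extra forager-like bees among your twelve exposed workers could produce both with an inert compound, so the conclusion would not follow.

Caged workers diverge into nurse-like and forager-like states by day 8, despite darkness and confinement, and the forager-like share can range from none to over half between cages. Please establish each bee's state before choosing brains. Collect a larger random sample, record body and gut weights, and score hypopharyngeal glands blind from 1 (degenerated) to 5 (fully developed). Extract each unwashed abdomen in hexane for ten minutes for GC–MS, and cluster the hydrocarbon profiles with those of hive nurses and pollen foragers. The forager-like cluster should be lighter, with smaller glands.

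The fungicide might itself hasten maturation, so test state against treatment in all collected bees, using a binomial mixed model with cage nested in colony. If no shift appears, balance states among the sequenced brains and fit state as a term. If one does, matching would remove part of the real effect, so select at random and present both adjusted and unadjusted results.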